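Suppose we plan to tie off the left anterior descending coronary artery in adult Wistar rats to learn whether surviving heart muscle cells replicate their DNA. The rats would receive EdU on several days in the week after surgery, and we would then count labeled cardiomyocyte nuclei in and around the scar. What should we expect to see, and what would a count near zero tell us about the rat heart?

Start with how a nucleus becomes labeled. EdU is available only briefly after an injection, so it marks only DNA made shortly after each dose. Roughly speaking:

Labeled fraction = fraction of nuclei that ever respond × share of those responders caught by the doses.

A count near zero can come from either term, and one window cannot separate them.

In young adult male FVB/NJ mice with permanent ligation, the second term is known to be small in the first week. Labeling peaks around days 12–15, when four daily doses mark only about 0.5% of border zone and 2% of infarct zone cardiomyocyte nuclei. The first week yields roughly a tenth of that, or less. Among 2,000 border zone nuclei, you would therefore expect about ten positives at the peak and one or none early on.

Rats may follow a different schedule, so those numbers identify a risk to check. A near-zero early count would describe only the days sampled. To learn more, vary the timing and hold everything else constant:

1. Assign at least three injured rats to each of two groups.
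2. Give identical daily EdU courses, at a dose suitable for rats, on days 4–7 in one group and days 12–15 in the other.
3. Harvest two days after the last dose, on days 9 and 17.
4. Identify cardiomyocyte nuclei with an intronic RNAscope probe for rat Tnnt2, so that interstitial nuclei do not inflate the count.
5. Score the border and infarct zones separately and blind. Report DNA synthesis, since EdU does not prove division.

Much higher late labeling supports the later window. Equal or higher early labeling suggests different timing, provided each heart has more than a few positive cardiomyocyte nuclei. If even interstitial cells are blank, check delivery and staining. If only interstitial cells label in both groups, the response is absent, too rare to count or at another time, which you can search for with staggered four-day windows.

Add the late group before deciding whether the rat cardiomyocytes respond.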